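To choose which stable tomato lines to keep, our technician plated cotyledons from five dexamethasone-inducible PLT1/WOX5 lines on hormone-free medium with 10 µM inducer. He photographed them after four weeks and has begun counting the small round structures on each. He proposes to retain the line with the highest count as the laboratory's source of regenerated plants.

No line should be discarded on these counts. When the whole plate supplies dexamethasone, such tomato explants form abundant structures that remain stuck at the globular stage, so the ranking cannot show which line will supply plants.

He should repeat the screen with local induction, which yields fewer embryos but lets them develop. Beads are cast by dropping 10 µl of sterile 1.6% alginate into excess 1% calcium chloride. They are equilibrated for over an hour in liquid Murashige and Skoog medium (with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8), then again with 10 µM dexamethasone added. Each cotyledon receives a bead on its upper side while resting on medium lacking both hormones and inducer. The best loading and exposure times are unknown, so he should keep them equal across lines and include solvent-only beads.

Cotyledonary embryos should be grown on without dexamethasone, with shoots expected about eleven weeks after induction. Since conversion rates have not been established, he should wait and rank the lines by rooted plants per explant.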